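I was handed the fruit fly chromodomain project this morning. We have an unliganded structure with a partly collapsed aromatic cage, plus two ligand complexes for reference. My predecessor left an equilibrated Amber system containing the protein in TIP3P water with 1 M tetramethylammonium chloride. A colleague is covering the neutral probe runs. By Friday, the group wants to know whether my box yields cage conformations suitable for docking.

Tetramethylammonium has no aromatic ring. That matters because the thing I would worry about at 1 M is π-stacking. Aromatic probes can gather into stacks in simulation even when they carry the same charge, leaving fewer free molecules to work on the pocket. When that happens, a repulsive dummy atom at each ring centre keeps them apart. My probe is a small aliphatic cation with no flat face to stack, and the only rings in this box belong to the protein. I can use the topology as it stands.

First I will do the routine checks on probe count, overall neutrality and equilibrated density. The probe is a sensible choice, since it resembles the trimethyllysine head group that the cage recognises.

Then I will launch ten replicas of 20 ns with independent velocities. I will drop the first 10 ns of each to allow for mixing, and look at the probe distribution as I would for any solvent mixture. That length is a reasonable start for side-chain rearrangements, though I would not count on it for slow backbone changes.

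Next I will align the retained frames and cluster them on the RMSD of the cage side chains. Closed states will probably dominate, so I must look through the small clusters too. For each representative, I will measure the pocket volume and the distance across the cage, then view the structure to make sure the space is accessible.

Finally, I will dock our two known ligands into the open candidates, aiming for poses within 2 Å RMSD of the reference complexes. I will compare the successful receptors with my colleague's, since different probes can favour different cage shapes.

Nothing here calls for extra parameters, so the jobs can go into the queue today.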